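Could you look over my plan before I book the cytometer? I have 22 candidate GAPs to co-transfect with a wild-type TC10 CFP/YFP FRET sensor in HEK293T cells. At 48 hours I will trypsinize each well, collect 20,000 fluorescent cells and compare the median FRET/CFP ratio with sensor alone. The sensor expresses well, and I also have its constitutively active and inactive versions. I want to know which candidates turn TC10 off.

Book a microscope for this screen. Overexpressed TC10 sensor is nearly fully active in attached HEK293T cells, and trypsinization alone takes it to baseline. A real GAP would have almost nothing left to lower by the time your cells reached the cytometer. Collecting more events or harvesting every well identically cannot recover that range, and you should not count on ice to preserve it.

1. Seed coated glass-bottom wells. Alongside the candidates, include sensor alone, both mutant sensors, p50RhoGAP as a positive control, Rap1GAP1 as an unrelated GAP, and sensor-free cells.
2. At about 48 hours, rinse gently and fix in place. Start with 3.7% formaldehyde for 15 minutes, followed by PBS washes. Check against live attached controls that fixation preserves the range.
3. Excite CFP and image donor and acceptor emission in several fields per well. Subtract the sensor-free background from each channel and calculate R = acceptor/donor.
4. For sensor alone, calculate (R − R_inactive)/(R_active − R_inactive) using identically prepared mutants. You want a value near one. If it is near zero, or p50RhoGAP fails to lower R, negative candidates tell you nothing.
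5. Compare each candidate with sensor alone over at least three independent transfections. Try both full-length proteins and catalytic domains where you can, since they may behave differently. A hit shows an effect in cells, which could be indirect.

Your cytometry plan would suit a later GEF screen, because the low baseline after trypsinization leaves room for a rise.

The evidence for this drop is limited to one sensor in one cell line, and it does not separate lost adhesion from other effects of trypsin. If you change either sensor or cells, first compare attached and detached samples with the mutant controls.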